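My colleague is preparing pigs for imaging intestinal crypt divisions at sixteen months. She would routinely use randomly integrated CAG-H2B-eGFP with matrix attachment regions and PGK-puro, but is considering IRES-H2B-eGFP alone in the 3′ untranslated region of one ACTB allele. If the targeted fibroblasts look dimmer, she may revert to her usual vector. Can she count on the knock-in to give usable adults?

Choosing by brightness would favor the construct that can cost her the line. The CAG pigs can pass early checks, then develop disabling lameness, tremor and ataxia at three to five months, perhaps from surplus fusion protein.

Yes, the knock-in works for her purpose. Heterozygotes are fertile, have labeled nuclei across tissues, and lack this disease through at least two years. Their cultured cells give about half the signal, enough to image chromosomes. She should proceed with it, keep the line heterozygous, and see founders into adulthood before multiplying them.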